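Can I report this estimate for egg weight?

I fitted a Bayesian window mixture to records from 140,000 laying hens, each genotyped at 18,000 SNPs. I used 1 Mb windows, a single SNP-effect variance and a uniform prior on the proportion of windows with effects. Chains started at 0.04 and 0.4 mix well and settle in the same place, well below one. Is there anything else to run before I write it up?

Best answer: Go ahead and report it with its credible interval. The time to worry is when you have far more markers than phenotyped animals. A single-variance model can then switch on almost every window, even with chains that agree, and you would estimate the proportion from an evenly spaced subset before holding it constant in the full analysis. Your hens outnumber your SNPs nearly eightfold, so that surplus of markers is absent. Your shared variance also avoids the dependence on starting values that separate window variances cause. Your direct fit is appropriate.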